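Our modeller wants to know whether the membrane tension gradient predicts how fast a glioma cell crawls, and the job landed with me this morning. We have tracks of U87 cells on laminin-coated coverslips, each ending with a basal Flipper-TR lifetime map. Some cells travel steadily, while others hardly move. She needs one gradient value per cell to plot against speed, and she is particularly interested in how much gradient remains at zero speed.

A quick edge-minus-centre value would give even motionless cells a gradient, creating a false intercept. On glass, the outermost 1–2 µm reads high without protrusion, probably because it includes unadhered membrane, whose lifetime is about 0.25 ns longer. That rivals the whole signal.

I will therefore trim the width over which pooled rear profiles flatten, initially 2–3 µm, and fit each front's linear decline from there to 10–12 µm inward. Those slopes go into her plot. The window is not benchmarked, so I will check that trimming another micrometre barely changes them.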